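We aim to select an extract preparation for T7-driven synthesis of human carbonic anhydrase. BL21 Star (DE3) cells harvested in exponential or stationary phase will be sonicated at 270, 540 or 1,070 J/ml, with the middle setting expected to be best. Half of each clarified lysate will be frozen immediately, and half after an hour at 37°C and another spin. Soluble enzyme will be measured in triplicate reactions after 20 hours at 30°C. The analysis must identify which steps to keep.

The usual analysis would judge the incubation, called run-off, at the standard energy and apply that verdict to the strain. This would miss a reversal, because BL21 Star does well without run-off after optimal lysis but benefits after about twice the energy. Averaging across energies could also hide it.

We will therefore calculate mean soluble yield with run-off divided by mean yield without it, separately for each energy and harvest phase. We expect ratios exceeding one at 1,070 J/ml.

We will fit a factorial ANOVA containing energy, run-off, harvest phase and their interactions. The primary test is the interaction between energy and run-off. All decisions will rest on carbonic anhydrase yield, as a GFP reporter could order the extracts differently.

We will recommend the best complete combination and state separately how to handle over-sonicated batches. Prior support is limited, so we assume neither a particular gain nor full recovery. Because replicate reactions share an extract, we will confirm the recommendation using an independently grown and lysed culture.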